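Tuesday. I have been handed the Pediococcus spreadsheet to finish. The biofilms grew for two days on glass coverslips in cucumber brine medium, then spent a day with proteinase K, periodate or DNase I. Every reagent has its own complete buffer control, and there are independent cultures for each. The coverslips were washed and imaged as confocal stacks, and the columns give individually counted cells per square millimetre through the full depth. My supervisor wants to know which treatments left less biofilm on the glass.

First I should ask whether these numbers could move without the attached population changing. That can happen with crystal violet, whose signal depends on both retained biomass and dye bound per unit biomass. Protease or periodate can darken an established biofilm, possibly by loosening cells that stay attached. With absorbances, I would need an independent count before interpreting a rise.

These columns already are counts, taken through the whole layer. A loosened cell counts once however much dye it holds, so the ordinary comparison is right.

I will average the fields within each coverslip, divide each treated value by its buffer control from the same culture, and report the ratios with confidence intervals across cultures. A ratio clearly below one means that the treatment left fewer attached cells.

DNase gets the same analysis as the others. DNA can be the scaffold of a two-day lactic acid bacterial biofilm, and the enzyme can act in salty spent medium, so I would have no reason to discard a decrease. No additional assay is needed for this question. I can make the figure today.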